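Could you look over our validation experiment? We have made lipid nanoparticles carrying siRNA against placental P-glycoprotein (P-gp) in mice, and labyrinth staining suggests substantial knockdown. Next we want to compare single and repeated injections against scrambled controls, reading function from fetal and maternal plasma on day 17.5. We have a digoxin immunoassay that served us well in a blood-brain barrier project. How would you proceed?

Replace digoxin with paclitaxel, even though you will need a new assay. Your target lies between two syncytial layers, and narrow, poorly permeable digoxin seems to dodge it through their gap junctions. A successful knockdown could therefore look like failure. Paclitaxel's bulk and lipophilicity favour the route through the pump's membrane.

Infuse until levels stabilise, dialyse maternal and fetal plasma from every arm to obtain free fractions, and compare fetal-to-maternal ratios of free concentration. Evidence for the shortcut is indirect, so add an inhibitor arm to demonstrate that your readout responds.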